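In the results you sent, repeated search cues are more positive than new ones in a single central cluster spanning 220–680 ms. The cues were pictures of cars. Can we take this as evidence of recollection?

Not on its own. It supports a repetition effect, but recollection is only one possible contributor.

That interval covers both the 300 to 500 ms frontocentral effect associated with familiarity or priming and much of the 500 to 800 ms, usually left parietal, effect associated with recollection. Object pictures also evoke an anterior N2, a large N300/N400 and sometimes a later frontocentral negative slow wave. All can shrink with repetition, so the extra positivity could be a reduced negativity throughout. A single cluster can merge these effects, and its edges don't establish when or where any of them begins.

I'd first plot Fz, Cz and Pz and map the late window, collapsed across conditions, since a difference wave can't show whether the underlying wave is positive or negative. Then compare mean amplitudes at 200 to 250 ms (N2) and in those two windows at frontal, central and parietal sites, labelling this as exploratory. A distinct late parietal effect would be consistent with recollection, whereas an unchanging central distribution would give you little reason to invoke it. If repeats were consecutive, also plot amplitude by repetition number, since a gradual change could reflect target learning, and a single step could reflect switching targets.

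To make the claim, you need a memory measure, such as remember/know or source judgements, with a larger late effect for recollected cars than for merely familiar ones. For now, I'd write: "Repeated cues elicited more positive ERPs than new cues, with a central cluster extending from approximately 220 to 680 ms."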